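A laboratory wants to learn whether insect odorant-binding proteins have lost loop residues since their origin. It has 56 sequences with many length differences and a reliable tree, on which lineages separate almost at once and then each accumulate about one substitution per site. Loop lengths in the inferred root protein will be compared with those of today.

Long, independent histories of indels obscure homology. Aligners therefore either merge unrelated residues or separate related ones. Separation appears costlier, probably because added columns inflate the ancestor, which would mimic later loop shrinkage.

It follows that aligners should be judged on root recovery. That favours MAFFT L-INS-i (`--localpair --maxiterate 1000`), cross-checked against PRANK given the reliable tree. Unexpectedly, that same guidance can worsen PAGAN and Clustal Omega roots. Reconstruct from both untrimmed alignments on the reliable tree, treating unshared shrinkage as uncertain. Both may overestimate length, so gauge that bias by simulating on this tree.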